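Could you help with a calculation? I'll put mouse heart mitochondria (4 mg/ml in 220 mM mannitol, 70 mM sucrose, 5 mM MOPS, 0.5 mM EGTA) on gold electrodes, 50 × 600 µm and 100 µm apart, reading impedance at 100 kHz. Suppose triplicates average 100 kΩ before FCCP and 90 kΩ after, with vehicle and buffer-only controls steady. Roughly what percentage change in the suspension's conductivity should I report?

For a fixed electrode geometry, conductivity is inversely proportional to resistance. Treating your readings as resistive, the conductance rises from 10.0 to 11.1 µS, and the fractional change is 100/90 − 1, or about 11%. The cell constant cancels, so you do not need it for a percentage.

What could undo this is the ionic double layer at each gold surface, which acts as a capacitor in series with the suspension. If it supplied much of the 100 kΩ, the reading would describe the electrodes more than the sample, and the simple inversion would fail.

We can estimate its size. Each electrode has an area of 3 × 10⁻⁴ cm². Taking a rough capacitance of 10 to 20 µF/cm² gives 3 to 6 nF. At 100 kHz, the reactance, 1/(2πfC), is then roughly 270 to 530 Ω per electrode, or 0.5 to 1 kΩ for the pair. That is about 1% of your reading at most, and because it is largely out of phase with the resistance, its contribution to the magnitude is smaller still. Even if adsorbed protein cut the capacitance fivefold, the calculated change would barely move. The double layer is far too small to account for a 10 kΩ drop.

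The overall resistance also makes sense for the sample. Your medium is mostly nonionic sugar, with a conductivity of roughly 0.03 S/m, and electrodes of this size and spacing should read on the order of 100 kΩ in it. The steady vehicle and buffer controls support attributing the change to the mitochondrial response to FCCP.

The simple calculation holds. Report an increase of about 11% in the suspension's conductivity at 100 kHz, corresponding to the 10% fall in impedance. Calculate the percentage for each replicate separately and give the mean with its spread.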